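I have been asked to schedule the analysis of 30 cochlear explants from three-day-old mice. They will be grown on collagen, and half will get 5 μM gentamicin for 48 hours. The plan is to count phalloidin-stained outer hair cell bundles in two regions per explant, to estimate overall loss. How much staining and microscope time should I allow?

The schedule depends on whether a bundle can fairly represent a cell. Markers mislead when they persist apart from their source, as when stray antibody sticks to a neighbouring cell's capture particle and makes a non-secretor look active. For that to matter here, an appreciable number of bundles would have to outlast their bodies. Cisplatin does this, decapitating about 7% of cells and inflating survival, so each bundle then needs a confirmed body.

But our drug is gentamicin, and at this dose and duration in neonatal explants the figure is only about 2%. Bundle counts are a reasonable estimate. I will allow one phalloidin staining session and time for 60 surface fields, each covering 220 μm, a fifth of the way from either end. I will then compare treated and control counts separately for each region.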